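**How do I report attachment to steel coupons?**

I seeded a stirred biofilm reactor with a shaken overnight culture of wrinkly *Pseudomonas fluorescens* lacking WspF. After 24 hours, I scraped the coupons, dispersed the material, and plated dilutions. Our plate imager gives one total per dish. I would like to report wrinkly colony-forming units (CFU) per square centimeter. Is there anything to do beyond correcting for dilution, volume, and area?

**Best answer:** Yes, sort the colonies by appearance first. Smooth variants, probably suppressors that save on matrix, can spread during a single overnight culture and end up on surfaces too. They could make up a fifth to two-fifths of your total, although that estimate is tentative and untested for coupons. Measure smooth / (smooth + wrinkly) in both the seed culture and the scrapings to learn when they accumulated, repeating the run if you never plated the seed. Then report wrinkly colonies × dilution factor × recovery volume / (plated volume × scraped area), alongside total CFU and both fractions.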